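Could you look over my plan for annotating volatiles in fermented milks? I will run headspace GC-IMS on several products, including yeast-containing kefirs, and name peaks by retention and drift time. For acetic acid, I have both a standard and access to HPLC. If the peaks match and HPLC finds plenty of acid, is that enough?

No, because HPLC establishes only that the liquid contains acid. In kefir, one GC-IMS setup can overlook hundreds of mg/L while ethyl acetate and diacetyl together reproduce three of the acid's peaks. Findings vary by lab, and the missed signal isn't established for other dairy, so test your own products.

1. Record individual standards of all three compounds.
2. Compare each assignment with similar products whose HPLC acid is at least as high. Where those lack the peaks, give tentative new names only to peaks matching your two aroma standards.
3. Run a sample beside a portion with twice the acid, adjusted to the same pH. Reject unchanged peaks as measures of acid. Growing peaks must also be clear of the other standards.
4. Should diacetyl overlap, heat the drift tube to around 120 °C if it is rated for that, and repeat step 1. Try a polar column for any overlap you cannot remove.

Use ordinary matching wherever the standards separate and the acid responds. Everywhere else, take acetic acid from HPLC.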